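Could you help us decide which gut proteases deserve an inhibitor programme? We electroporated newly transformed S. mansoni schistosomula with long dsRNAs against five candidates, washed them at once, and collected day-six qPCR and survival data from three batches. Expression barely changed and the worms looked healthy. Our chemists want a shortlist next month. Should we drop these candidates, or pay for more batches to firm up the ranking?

Knockdown in larvae this young mostly reflects continued contact with dsRNA, probably because the gut ingests it almost immediately after transformation. Pulsing and washing yields only 0–15% for gut genes and around 50% for tegument genes. Your candidates were barely silenced, so their importance remains untested.

1. Repeat without electroporation, leaving about 400 worms in 1 ml with 30 µg/ml dsRNA for six days. This is the decisive change. Extra dsRNA is unlikely to help, and you should not exceed 90 µg/ml because high doses are toxic.
2. Culture in Basch Medium 169 with 5% serum. RPMI can kill most worms within a week, which would swamp your survival readout.
3. Pilot all five genes. Expect more than 75% knockdown for gut or tegument targets, and 40–75% for any you add from other tissues.
4. Verify delivery locally, since the evidence is narrow and findings elsewhere are mixed. Compare a soak, a pulse plus soak, a pulse plus wash, and a pulse before adding dsRNA, each with an irrelevant-dsRNA control. Remember that published electroporation figures include a soak whenever the dsRNA stayed in the culture.
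5. Budget from the pilot. Convert fractional knockdown k into cycles with d = −log2(1 − k). For 80% power at two-sided 5% significance, use about 8(s/d)² + 2 independent batches, where s is the standard deviation of paired ΔCt differences. With s = 0.5, detecting 15% needs nearly forty batches, while 75% needs three or four. This covers the qPCR comparison only.
6. Put primers outside the dsRNA region, because template DNA can survive DNase and hide silencing. Measure untargeted transcripts and protease activity too.

Rank candidates only once both transcript and activity have fallen. Even properly silenced worms may look normal, so appearance alone should not decide the shortlist.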